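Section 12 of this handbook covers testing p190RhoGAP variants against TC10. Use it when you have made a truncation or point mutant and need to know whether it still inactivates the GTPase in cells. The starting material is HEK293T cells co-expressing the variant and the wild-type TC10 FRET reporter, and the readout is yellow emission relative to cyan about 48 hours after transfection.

Trypsinizing cells into a cuvette is the customary route, but it switches this reporter off by itself, making working variants look dead.

1. Grow and read cells in the same coated wells, because attached cells supply the high signal that a GAP lowers. Reserve trypsinized suspensions for GEFs, which need room to raise it.
2. Include reporter alone, active and inactive reporter mutants, intact p190RhoGAP, Rap1GAP1 and a reporter-free blank to establish range, specificity and background.
3. Fix in place with 3.7% formaldehyde for 15 minutes and wash with PBS. Check live attached wells too, since fixation could alter the range.
4. Read from below with 433 nm excitation. Calculate R as blank-subtracted 527 nm over 475 nm emission, which tracks activity.
5. Confirm that (R − R_inactive)/(R_active − R_inactive) is near one for reporter alone. A value near zero, or no response to intact p190RhoGAP, makes apparent loss of function meaningless.
6. Compare variants with reporter alone in at least three independent transfections, because expression varies.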